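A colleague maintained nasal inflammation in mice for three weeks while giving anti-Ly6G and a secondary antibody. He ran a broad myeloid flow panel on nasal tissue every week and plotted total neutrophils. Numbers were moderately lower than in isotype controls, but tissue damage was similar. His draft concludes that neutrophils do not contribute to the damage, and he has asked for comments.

**Review:** The conclusion depends on which neutrophils disappeared, and the plot cannot show that. This regimen may hold nasal Siglec-F+ neutrophils down while leaving many Siglec-F− cells, which could still cause damage. Separate the intracellular-Ly6G+ neutrophils by Siglec-F. At every harvest, give each subset's absolute count and its percentage loss, 100 × (1 − treated mean / matched control mean). Then restrict the claim to whichever subset stayed depleted. Reports of this imbalance are few and conflicting, so establish its direction and size in these mice before rewriting.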